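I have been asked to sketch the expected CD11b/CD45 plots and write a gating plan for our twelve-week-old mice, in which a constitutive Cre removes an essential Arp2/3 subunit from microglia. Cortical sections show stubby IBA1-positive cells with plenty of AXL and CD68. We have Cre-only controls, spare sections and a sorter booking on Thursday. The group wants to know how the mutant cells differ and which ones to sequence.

My main decision is how far down the CD11b axis to look. Inflammation would suggest one cloud climbing on both axes, but activation genes can rise while identity markers fall, and some cells change more than others. These microglia can stay CD45-low while a subset loses enough CD11b to escape a standard gate.

1. I will draw two mutant populations in the CD45-low band, one near controls and one far lower on CD11b. I have no independent evidence for drawing a CD45 rise.

2. I will gate live CD45-positive singlets and remove cells bearing CD3, CD19, Ly6C or Ly6G. Before choosing any threshold, I will view the full CD11b range against a fluorescence-minus-one control. I cannot require P2RY12 or TMEM119, since they may drop too.

3. If there are two populations, I will gate each within the CD45-low band and record low/(low + high) per mouse, along with CD11b and CD45 intensities in each gate. One median would hide the split, and a small CD45 increase is still possible.

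4. For bulk sequencing, I will collect both populations. For single-cell work, I will take all CD45-positive cells and identify them afterward. Otherwise I risk losing the most altered cells, which have reduced Itgam (encoding CD11b), high Apoe and Ms4a7, and especially weak homeostatic gene expression. Ms4a7 also marks border-associated and monocyte-derived macrophages, so any claim about origin needs fate mapping.

5. To check without dissociation, I will co-stain mutant and Cre-only sections. I will validate IBA1 against nuclear PU.1 in both, then score CD11b among IBA1-positive cells. If IBA1 fails, parenchymal PU.1-positive cells become my reference. The percentage need not match flow cytometry, because the sensitivities differ.

The evidence rests on a single model, so my sketch remains a prediction until I see our own plots.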